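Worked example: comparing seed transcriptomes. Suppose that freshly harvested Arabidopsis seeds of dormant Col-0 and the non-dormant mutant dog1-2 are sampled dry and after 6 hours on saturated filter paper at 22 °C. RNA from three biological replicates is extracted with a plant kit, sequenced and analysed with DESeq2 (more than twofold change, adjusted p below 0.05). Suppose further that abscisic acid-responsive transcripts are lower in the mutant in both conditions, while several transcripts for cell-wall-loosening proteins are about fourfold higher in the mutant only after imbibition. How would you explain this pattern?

I'll start with where the RNA comes from. Dry seeds hold transcripts stored during maturation, so lower abscisic acid-responsive messages at that point suggest a difference established on the mother plant. Once water enters, some stored messages decay and new transcription begins.

Could I simply be comparing germinated seeds with ungerminated ones? That would require much of the mutant sample to have ruptured by six hours. At 22 °C, even non-dormant Arabidopsis generally needs roughly a day to split its testa, with radicle emergence later, so I can set that aside.

Next comes extraction, where mucilage and oil can trap RNA and poorly ground tissue stays in the pellet. To create this pattern, those losses would have to favour particular transcripts about fourfold, only in the imbibed mutant. General losses are much likelier, and DESeq2 normalises those away. Library preparation leaves some degraded messages behind, and the final counts are relative, but stored RNA should still dominate this early, making a fourfold shift in the baseline implausible. Grinding also merges embryo and endosperm, so I can't say which tissue responds.

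I read this as weakened abscisic acid signalling in seeds lacking DOG1, which normally restrains the phosphatases AHG1 and AHG3 that oppose the hormone's response. The deficit is already recorded in the dry seed. On imbibition, the mutant can then induce wall-loosening genes, probably helped by gibberellin, while dormant Col-0 holds them back. This is early preparation for germination, most likely an indirect consequence of losing DOG1.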